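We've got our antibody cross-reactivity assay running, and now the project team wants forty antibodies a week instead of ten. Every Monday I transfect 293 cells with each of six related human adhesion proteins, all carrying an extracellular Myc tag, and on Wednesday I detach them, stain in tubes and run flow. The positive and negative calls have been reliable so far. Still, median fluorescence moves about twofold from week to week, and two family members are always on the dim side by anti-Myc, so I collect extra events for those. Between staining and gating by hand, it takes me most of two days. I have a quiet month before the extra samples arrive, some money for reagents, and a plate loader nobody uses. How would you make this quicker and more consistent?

I'd spend the month making stable lines and moving staining into 96-well plates. Weekly transfection is probably your main source of variation, and tubes and manual gating take most of the time.

Make six pools by lentivirus or transposon, select for one to two weeks, and sort on surface Myc for similar expression where possible. Since you're recloning anyway, choose a backbone with a different 5′ untranslated region and compare old and new constructs by anti-Myc in a Monday transfection, because a vector can limit some family members far more than others. The two dim members may still stay lower, but losing the untransfected cells will reduce the events you need. Bank early and freeze assay-ready aliquots, checking that staining survives thawing. If a protein isn't tolerated, use inducible expression or freeze one large transient batch.

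Next, barcode the six lines and parental cells with combinations of two cell-tracking dyes and mix them. Forty antibodies then need forty wells per concentration instead of 280, each with an internal negative. Stain about 200,000 cells per V-bottom well and use the loader, with mixing, to collect roughly 2,000 singlets per population. Detach without trypsin, keep EDTA in the buffer unless epitopes need calcium, and filter. If the proteins make the lines stick together, run them separately on three or four plates.

Use a saved gating template, beads to keep instrument settings consistent, and anti-Myc, isotype and reference antibody wells on every plate. Before switching, rerun ten previously scored antibodies, including weak cross-reactors, to confirm the calls hold.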